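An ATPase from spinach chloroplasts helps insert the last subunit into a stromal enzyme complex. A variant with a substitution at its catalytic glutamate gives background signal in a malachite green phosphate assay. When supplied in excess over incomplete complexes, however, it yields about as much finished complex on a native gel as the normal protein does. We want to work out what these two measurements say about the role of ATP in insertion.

Let binding, splitting and product release take mean times b, s and r. At steady state, an amount of enzyme E produces, in time t:

free phosphate = E × t / (b + s + r).

A large value of any term suppresses this signal. Now suppose insertion needs one splitting event. With an enzyme for every complex, the wait for that event is roughly b + s, and r drops out. A variant with enormous r therefore looks inactive yet assembles normally. Even if acid frees its retained phosphate, one per enzyme may be below detection.

The measurements thus suggest only that repeated turnover is unnecessary. To isolate splitting, incubate variant and complexes with alpha-labelled ATP, keeping enzyme in excess over nucleotide. Denature samples across the insertion period, separate nucleotides by thin-layer chromatography, and calculate ADP/(ADP + ATP), subtracting a control without the variant. This counts bound ADP too. If ADP forms as fast as insertion occurs, splitting remains a candidate trigger.

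To isolate binding, compare insertion with buffer, ATP and non-hydrolysable AMP-PNP for both proteins. Stimulation by AMP-PNP suggests binding suffices, whereas failure could reflect poor mimicry.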